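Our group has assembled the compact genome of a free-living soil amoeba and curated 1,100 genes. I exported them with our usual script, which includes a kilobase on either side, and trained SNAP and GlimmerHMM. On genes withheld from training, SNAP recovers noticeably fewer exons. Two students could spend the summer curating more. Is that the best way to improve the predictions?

Test that kilobase before committing their summer. Long flanks can take as much as ten points or so from SNAP's exon sensitivity and specificity, enough to cancel a large curation effort. GlimmerHMM tends to hold steady or gain slightly, so your shared export could explain the gap.

Keep one chromosome's genes for final testing and another set for tuning. Export identical training genes with flanks of 250, 500 and 1,000 bases, adjusting coordinates and checking that none disappear. Train all six combinations and predict across the tuning chromosomes.

Evaluate only between curated start and stop codons, requiring both exon boundaries to match. Sensitivity is the fraction of reference exons recovered, and specificity is the fraction of predicted exons that are correct. Pick a length for each program separately, confirm the ranking with resampled training genes, and use the test chromosome once.

The evidence for short flanks is narrow, so your amoeba could behave differently. If the students do add genes, compare again, because the penalty can grow with the training set.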